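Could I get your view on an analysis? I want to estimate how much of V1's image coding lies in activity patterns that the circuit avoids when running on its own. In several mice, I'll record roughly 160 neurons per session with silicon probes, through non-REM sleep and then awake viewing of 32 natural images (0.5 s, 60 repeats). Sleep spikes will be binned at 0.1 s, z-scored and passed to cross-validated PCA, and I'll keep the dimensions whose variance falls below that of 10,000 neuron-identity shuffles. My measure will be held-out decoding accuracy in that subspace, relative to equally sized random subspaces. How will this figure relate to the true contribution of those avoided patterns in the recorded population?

Z-scoring gives every neuron unit variance in sleep, so your PCA works on correlations. A dimension then has unusually low variance when it opposes those correlations, for instance one cell rising while its usual partners fall.

Could those dimensions just be visually driven cells that go quiet in sleep? That would be a concern with raw counts, but here a low firing rate no longer means low variance. A sparse, independently firing cell contributes variance near one, around the shuffle level, and a completely silent cell can't be z-scored and has to be dropped. So your low-variance subspace should reflect combinations of activity that the circuit avoids.

I'd therefore expect your figure to be a fair measure of how strongly those patterns carry image identity in the recorded population. Sleep defines the axes independently of the images, held-out trials prevent overfitting from inflating accuracy, and the random subspaces account for dimensionality. Report it as a decoding advantage over matched random subspaces, with values above that reference meaning image coding is enriched in the avoided patterns.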